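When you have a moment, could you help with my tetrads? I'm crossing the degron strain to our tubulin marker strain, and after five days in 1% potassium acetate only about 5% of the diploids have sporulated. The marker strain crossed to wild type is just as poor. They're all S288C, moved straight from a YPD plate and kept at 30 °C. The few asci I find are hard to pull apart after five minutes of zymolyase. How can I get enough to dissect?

Your best bet is to add a rich presporulation step and drop the temperature to 23 to 25 °C. S288C sporulates poorly, especially straight from YPD at 30 °C, so 5% isn't surprising. The wild-type cross makes the degron an unlikely culprit.

Patch fresh diploids onto freshly made GNA plates (5% glucose, 3% nutrient broth, 1% yeast extract and 2% agar) for a day at 30 °C, then repatch for another day. Transfer them to 2 to 3 mL of 1% potassium acetate with 0.005% zinc acetate at an OD600 of about 1. Add any nutrients the diploid requires at roughly a quarter of the usual strength. Keep the tubes well aerated on a roller, check at five days and allow up to ten. Overnight growth in YPA (1% yeast extract, 2% peptone and 1% potassium acetate), followed by a water wash, is a good alternative to GNA.

Both poor crosses share the marker strain, so run an unmarked S288C diploid alongside. If only that one improves, suspect the marker, since tagged tubulin can interfere with meiosis. Try a version that keeps an untagged TUB1 copy, or transform the marker directly into your degron strain and skip the cross. Check that the diploids grow on glycerol too, as sporulation requires respiration.

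The stubborn asci are probably just underdigested. Resuspend the cells in 50 µL of 1 M sorbitol containing 0.5 mg/mL Zymolyase 100T at 30 °C, and sample at 10, 15 and 20 minutes. Choose the point where the wall has gone but the four spores still sit together. Gently add 150 µL of cold sorbitol and keep them on ice, without vortexing.

Even 5% is workable with some hunting, so try the longer digestion on your current culture. With three unlinked loci, one spore in eight will have everything you want, making 20 tetrads plenty. If you only need the strain and can select the markers, random spore analysis is quicker.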